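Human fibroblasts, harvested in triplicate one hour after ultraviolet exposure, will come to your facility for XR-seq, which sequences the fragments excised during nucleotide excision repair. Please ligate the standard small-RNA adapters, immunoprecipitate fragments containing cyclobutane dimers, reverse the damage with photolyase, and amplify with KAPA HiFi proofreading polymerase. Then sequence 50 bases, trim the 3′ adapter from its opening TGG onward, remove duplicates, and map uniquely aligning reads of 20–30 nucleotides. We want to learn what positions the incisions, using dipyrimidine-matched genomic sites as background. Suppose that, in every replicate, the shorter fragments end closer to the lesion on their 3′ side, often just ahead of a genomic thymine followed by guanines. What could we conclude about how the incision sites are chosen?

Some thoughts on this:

Taken at face value, the pattern would suggest that the 3′ incision, made by XPG, moves closer to the lesion when a favorable sequence is available. But our fragments pass through ligation, amplification and trimming, whereas the background sites are simply drawn from the genome. Any sequence preference in that processing would look like biology and recur in every replicate.

Lesion formation and antibody capture favor certain dipyrimidines, but matching largely handles that, and neither readily explains a motif aligned just beyond the fragment end. Ligase bias is also a poor explanation, because the ligase encounters only bases within the fragment and adapter. Our motif lies in DNA that supposedly was left behind.

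That motif, thymine followed by guanines, is also how the adapter begins. If trimming accepts so short a match, a fragment containing those bases downstream of its lesion gets cut there by the software. A 27-base fragment with the motif starting at position 23 becomes a 22-base read, passes our length filter and maps perfectly. Its 5′ end is unchanged, its 3′ end is five bases closer to the lesion, and the next genomic bases are the motif. That reproduces the whole observation without any change in incision.

Stricter trimming might not settle it, because amplification can produce the same result. The primer that recognizes the adapter could pair its tip with the internal motif, looping out the intervening bases, and a proofreading polymerase can remove mismatched terminal bases and then extend. The shortened product would carry a complete adapter.

We therefore could not conclude that sequence positions the incisions. Artificial shortening is a strong risk and, we think, the likelier explanation, although a real preference remains possible. We should retrim the raw reads requiring a long adapter match, which 50-base reads allow, and pass synthetic fragments of known length, with and without the internal motif, through the same library preparation. Only a preference exceeding what those controls generate should be attributed to repair.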